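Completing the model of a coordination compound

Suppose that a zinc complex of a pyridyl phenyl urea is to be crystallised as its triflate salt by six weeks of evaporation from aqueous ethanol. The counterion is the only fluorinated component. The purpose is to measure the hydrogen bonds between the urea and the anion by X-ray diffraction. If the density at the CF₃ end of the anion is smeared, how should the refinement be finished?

Long growth in wet solvent is a reason to question the identity of a CF₃ group attached to an aromatic ring. One trifluoromethylphenyl urea carboxylate salt emerges from such conditions with COOH in that position, and other aryl CF₃ compounds could be susceptible. In this zinc salt, however, the only CF₃ is bonded to the sulfur of triflate. There is no aryl CF₃ to convert, and triflate is very commonly disordered, so the ordinary treatment applies.

1. Refine the cation and the well-defined atoms of the anion. Leave out the fluorines and calculate a difference map.
2. Locate two sets of three peaks about 1.33 Å from the carbon. If the sulfur and oxygens are sharp, split only the fluorines. If they too are smeared, use two positions for the whole anion.
3. Put the alternatives in separate parts, with occupancies that sum to one. In SHELXL, use PART 1 and PART 2 with occupancy codes 21 and −21, starting the second free variable at 0.5.
4. Restrain the C–F distances to be similar with SADI, and do the same for the F···F distances within each orientation. For a wholly split anion, SAME keeps the two geometries alike.
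5. Refine isotropically until the occupancies settle, then introduce anisotropic displacement parameters with RIGU and SIMU restraints.
6. Inspect the ellipsoids and residual density. Keep the second orientation if it has a meaningful occupancy and clearly improves the map, and add a third only if distinct peaks call for it.
7. Locate the urea hydrogen atoms and calculate their contacts to the triflate oxygens, separately for each component if the oxygens are split.

The six weeks in solution call for no additional analysis of this group. Refine it as a disordered triflate, and report the hydrogen bonds together with the occupancies and restraints.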